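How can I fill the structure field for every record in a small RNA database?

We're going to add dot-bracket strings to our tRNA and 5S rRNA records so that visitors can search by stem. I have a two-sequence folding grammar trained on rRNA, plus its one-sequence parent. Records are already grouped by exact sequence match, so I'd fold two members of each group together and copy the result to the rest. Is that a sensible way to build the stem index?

Best answer: Change the pairing before you index anything. Two members of one group make a self-alignment, and on these RNAs such a grammar then overpredicts pairing. Compared with the parent, it recovers a similar number of true pairs, but precision is about 10 points poorer, so more false pairs would enter your index.

Look outside each group for a homolog at 55–80% identity and fold one representative with that. Where only exact matches exist, use the one-sequence grammar. Copy those structures across each group, and build the index from them.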